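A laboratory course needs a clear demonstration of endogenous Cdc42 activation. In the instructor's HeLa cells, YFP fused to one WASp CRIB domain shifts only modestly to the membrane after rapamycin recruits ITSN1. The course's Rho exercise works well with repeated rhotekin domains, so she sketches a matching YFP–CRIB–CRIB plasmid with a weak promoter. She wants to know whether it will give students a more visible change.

Question 1. What are students likely to see before adding rapamycin?

They will probably see fluorescence already lining the plasma membrane. Repetition helps rhotekin, but directly linked WASp CRIBs prelocalize even with a weak promoter. This likely shrinks the visible change, and it should not be taken as evidence of Cdc42 activity.

Question 2. What should the instructor order instead?

She should order CRIB–YFP–CRIB and dimericTomato carrying one CRIB, keeping her present plasmid as a reference. Both new designs bring two domains to the target while partly preserving a cytosolic baseline, and both move better than the single domain.

Question 3. How should she choose between them?

Because prelocalization has only been described qualitatively for one construct, she should first view each design at rest next to unfused fluorescent protein and reject any with a marked rim. She should then stimulate weakly expressing cells for about five minutes and compute 100 × (1 − after/before) from background-corrected cytosolic intensities, confirming that the membrane-to-cytosol ratio climbs. She can expect depletion of around 20% for the sandwich and 30% for the dimer.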